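Does a "neuron-specific" label mark only neurons? In the newborn gerbil's inner ear, a gene delivered under the synapsin promoter, a supposedly neuronal switch, can also be expressed in most inner hair cells, possibly owing to high local dose. Thin sections catch few of them, so this is easily missed. Any claim of specificity covers only the cells that were properly inspected.

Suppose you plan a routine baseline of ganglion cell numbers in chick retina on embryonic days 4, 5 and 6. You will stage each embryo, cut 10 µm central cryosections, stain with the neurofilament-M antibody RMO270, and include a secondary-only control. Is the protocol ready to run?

Here an antibody is trusted as the promoter was, and the overlooked neighbours are other young retinal neurons. They would push your baseline too high. Dose is not the issue this time, because they really contain the protein, so dilution won't help.

Every neuronal class in this retina expresses neurofilament-M and the RA4 antigen for a while as precursors. Amend the protocol before starting.

1. Stain with mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI.
2. Count nuclei that have Islet1 and lack Prox1. Never assign identity by migrating shape or nearness to the vitreous.
3. On day 6, or earlier if development is accelerated, exclude cells with choline acetyltransferase or cross-check with Brn3a, because the first cholinergic amacrine cells pass step 2.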